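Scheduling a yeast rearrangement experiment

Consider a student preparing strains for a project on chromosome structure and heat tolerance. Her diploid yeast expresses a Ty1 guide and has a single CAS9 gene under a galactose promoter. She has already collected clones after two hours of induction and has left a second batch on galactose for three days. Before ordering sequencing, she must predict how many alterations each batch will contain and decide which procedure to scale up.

Scaling by time would predict thirty-six times more alterations in the second batch, a large overestimate. Most of its survivors will lack CAS9, yet predicting no damage would also be wrong. Cutting probably removes the gene while generating a few other changes, after which the genome settles.

Budget for about three alterations per clone in both batches, leaving aneuploidy aside, and retain clones that have lost CAS9. Scale up the short induction, which leaves roughly a thousand times more survivors. These estimates are lightly tested, so sequence several clones from each batch first.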